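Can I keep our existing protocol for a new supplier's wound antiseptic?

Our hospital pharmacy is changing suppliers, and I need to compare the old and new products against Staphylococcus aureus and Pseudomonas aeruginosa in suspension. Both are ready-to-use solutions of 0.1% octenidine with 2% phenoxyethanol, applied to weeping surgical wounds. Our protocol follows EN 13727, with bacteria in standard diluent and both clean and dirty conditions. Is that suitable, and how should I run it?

Yes, it is suitable. The standard loads become misleading when they stand in for exudate in tests of dilute hypochlorite or hypochlorous acid. Chlorine appears to be consumed to different extents by peptides, intact albumin and red cells, so the choice can shift the result by several logs. Both of your products are octenidine/phenoxyethanol, which does not depend on available chlorine and is not expected to be noticeably affected by this choice at use strength. Go ahead as planned.

1. Suspend each organism in standard diluent at 1.5–5 × 10^8 CFU/mL, and confirm the count by plating.
2. Prepare the clean stock with 3 g/L bovine serum albumin and the dirty stock with 30 g/L albumin plus 3% sheep erythrocytes.
3. Combine 1 mL of bacteria with 1 mL of either stock, and leave the tube for two minutes at your test temperature.
4. Add 8 mL of antiseptic and start the timer. Treat both suppliers' products identically.
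5. At each contact time, such as 1, 5 and 15 minutes, transfer a sample into neutralizer. Include the labeled contact time if it differs.
6. Dilute, plate, incubate and count. The log reduction is log10 of the starting count in the test mixture minus log10 of the surviving count. Remember that the mixture starts at one tenth of your suspension's concentration.
7. Include the usual controls showing that the test conditions and neutralizer are harmless and that neutralization works. Octenidine carried onto plates can suppress growth and inflate the apparent kill.

Repeat on separate days and compare the products within each organism, load and time. If neither leaves survivors, report both reductions as exceeding the measurable limit. That can show that both meet your requirement, although it cannot rank them.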